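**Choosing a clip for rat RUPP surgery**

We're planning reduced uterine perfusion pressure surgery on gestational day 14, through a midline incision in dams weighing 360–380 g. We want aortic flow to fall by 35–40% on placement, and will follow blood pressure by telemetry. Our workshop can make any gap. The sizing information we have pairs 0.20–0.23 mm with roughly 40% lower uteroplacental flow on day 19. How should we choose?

**Best answer**

Your target applies at the start, while your reference comes from the end. A living system has been reorganising throughout that interval, so its final state can be a poor record of how hard it was hit. When an essential gene is deleted in mouse sperm precursors, for example, the affected cells die off, and late samples suggest that deletion barely worked.

Your dams probably blur the record by circulatory compensation. Copying a gap from day 19 tissue flow would therefore give you too tight a clip, and results wrongly labelled moderate.

The customary size is almost occlusive when fitted. Expect 0.23 mm to remove about 85% of distal aortic flow. Start at 0.43 mm, and have 0.38 and 0.48 mm made too, because that starting value rests on older calibration work.

In pilot dams, place a transit-time probe below the clip site, between the renal arteries and iliac bifurcation. Keep anaesthesia steady, and record for ten minutes before clipping and five afterwards. Calculate 100 × (1 − after/before) for each animal. Widen the gap above 40% and narrow it below 35%, in small steps, since flow responds nonlinearly.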